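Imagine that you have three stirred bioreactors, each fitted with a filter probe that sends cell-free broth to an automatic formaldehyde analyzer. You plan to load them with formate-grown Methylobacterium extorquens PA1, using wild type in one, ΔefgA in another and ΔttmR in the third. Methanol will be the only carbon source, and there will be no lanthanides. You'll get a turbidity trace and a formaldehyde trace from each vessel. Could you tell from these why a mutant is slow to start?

You could not, and the reason is that filter. Your analyzer sees only what has left the cells. Both mutants will lag, and both will drive external formaldehyde well above wild type. Inside, however, ΔefgA peaks at about double the normal level, and it loses viability, probably through toxicity. ΔttmR keeps a normal pool and survives. However often you sample the filtrate, you will miss that distinction.

So you need whole broth from the sampling port, from all three vessels, right through the lag. Inoculate at an OD600 of 0.2 so that there is enough biomass. Each time, centrifuge 5 mL at 16,000 × g and draw off the liquid for its own assay. Take up the pellet in a little 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, and write that volume down. Give it five one-minute rounds of bead-beating, with two minutes on ice after each, and spin away the debris.

Now combine 50 µL of lysate with 50 µL of 34 mM Purpald. After twenty minutes, add 33 mM periodate and read at 550 nm, putting your standards through the same treatment. To get back to the concentration in the cells, multiply by the volume you wrote down and divide by total cell volume, which is the number of cells times the volume of one.

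Could you have lost signal in the lysate? Spike one with a known amount and check recovery. Could broth have added some? Estimate that as the liquid left on the pellet times its formaldehyde concentration.

From the same draws, plate dilutions and count colonies, because your turbidity probe also sees dead cells. Then lay each mutant's curves over wild type's. Where the internal pool is raised and survival falls, you have support for toxicity. Where only the analyzer's trace is raised, report increased release and look elsewhere for the cause of the lag.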